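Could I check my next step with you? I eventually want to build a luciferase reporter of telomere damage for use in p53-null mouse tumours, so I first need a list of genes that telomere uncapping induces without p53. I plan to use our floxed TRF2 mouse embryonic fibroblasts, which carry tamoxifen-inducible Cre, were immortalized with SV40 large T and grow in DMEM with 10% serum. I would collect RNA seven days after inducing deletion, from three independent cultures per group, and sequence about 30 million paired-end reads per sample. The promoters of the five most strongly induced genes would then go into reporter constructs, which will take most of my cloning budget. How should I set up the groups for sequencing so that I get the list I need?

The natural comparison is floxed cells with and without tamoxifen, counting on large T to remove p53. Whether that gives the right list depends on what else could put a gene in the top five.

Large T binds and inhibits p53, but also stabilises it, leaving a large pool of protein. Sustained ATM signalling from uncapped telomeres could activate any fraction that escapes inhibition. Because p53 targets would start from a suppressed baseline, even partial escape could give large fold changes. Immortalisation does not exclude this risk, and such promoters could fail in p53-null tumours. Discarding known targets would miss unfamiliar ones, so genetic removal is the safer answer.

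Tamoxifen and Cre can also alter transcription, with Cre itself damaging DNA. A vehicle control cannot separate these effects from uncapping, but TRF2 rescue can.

Would day seven capture the right response? It allows time for TRF2 to disappear, but also for chromosome fusions and their consequences. Whether the cells are still dividing by then cannot be assumed from their immortalisation. Either way, the response would follow from sustained telomere damage, which suits the intended reporter. Three cultures and 30 million reads should be ample for strongly induced genes.

The plan is therefore to knock out Trp53 in the floxed line, using a pool to limit clonal effects, and then introduce either empty vector or a TRF2 copy that Cre cannot excise. Sequence both derivatives with vehicle or 4-hydroxytamoxifen at day seven, with three cultures per group, making twelve libraries. Choose the five promoters from well-expressed genes that are most strongly induced in the empty-vector cells and lose that induction with rescue.

Before sequencing, confirm loss of p53 protein and efficient TRF2 deletion. Before cloning, check the leading genes by qPCR after uncapping in p53-null tumour cells, since large T also affects other pathways. This design is very likely to identify genes that do not need p53, although their isolated promoters may not reproduce the whole response.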